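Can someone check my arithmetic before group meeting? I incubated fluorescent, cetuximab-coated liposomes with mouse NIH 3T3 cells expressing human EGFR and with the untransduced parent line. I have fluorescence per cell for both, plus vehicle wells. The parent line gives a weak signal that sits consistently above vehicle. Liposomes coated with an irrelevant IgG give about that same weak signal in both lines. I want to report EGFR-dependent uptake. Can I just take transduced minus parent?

Reporting the whole transduced signal as EGFR-dependent would wrongly include ordinary liposome uptake, and your subtraction takes care of that. Go ahead.

A parent line makes a misleading background when the targeting antibody recognizes the host's own receptor. That is a concern with cetuximab in hamster kidney cells, where a small part of the signal probably comes through hamster EGFR. In that setting, you would measure background by adding excess free antibody to each line.

Your cells are mouse cells, however, and cetuximab does not bind mouse EGFR. Your irrelevant-IgG liposomes also show that the two lines have similar nonspecific uptake, at a level that accounts for the weak parental signal. You do not need another experiment.

Subtract each line's vehicle reading from its cetuximab-liposome reading. Call the transduced result T and the parental result P. Report T − P as EGFR-dependent uptake and, if you want a fraction, (T − P)/T. Calculate these separately for each independent experiment, then show the mean and spread.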